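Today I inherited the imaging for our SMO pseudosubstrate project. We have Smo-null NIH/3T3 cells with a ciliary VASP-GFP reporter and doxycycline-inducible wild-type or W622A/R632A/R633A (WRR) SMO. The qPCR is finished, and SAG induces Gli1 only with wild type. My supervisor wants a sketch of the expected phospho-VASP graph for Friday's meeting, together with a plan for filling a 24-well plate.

Draw the WRR bar low, near wild type, and add A635S as the control for weakened suppression. That is my note for Friday. Copying the qPCR pattern would put WRR beside the null, potentially wrong by the assay's whole null-to-rescue range. SMO can fail at transcription while still holding this reporter down.

I will sketch A635S above wild type without promising that it reaches the null. It also fails to induce Gli1, but its added serine is meant to make the pseudosubstrate a substrate, which PKA would release after phosphorylation.

The plate gets one row each for null, wild type, WRR and A635S, with a duplicate plate for Gli1 mRNA. First I need to tune doxycycline until ciliary SMO matches among the expressing lines, or an abundant weak inhibitor might look normal.

Treatment is SAG at 100 nM for 24 hours, followed by forskolin at 100 nM for 15 minutes. Spare wells will let me titrate forskolin to a middling response and establish that H89 blocks it.

For analysis, I will segment GFP-positive cilia in sum projections, grow the masks about ten pixels, and subtract each channel's ring mean from its ciliary mean. Corrected phospho-VASP over corrected GFP gives the ratio, and biological replicate means go into the statistics.

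If WRR comes out low, I will add pertussis toxin (100 ng/mL, 16 hours), using SSTR3 to verify that Gαi/o signaling was blocked. I expect suppression to survive. Its cause is unresolved, and it would not prove normal PKA binding, so both graphs belong on the slide.

I should label the sketch as a prediction to be checked. It rests on limited work with inducible, tagged SMO, and findings elsewhere are mixed.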